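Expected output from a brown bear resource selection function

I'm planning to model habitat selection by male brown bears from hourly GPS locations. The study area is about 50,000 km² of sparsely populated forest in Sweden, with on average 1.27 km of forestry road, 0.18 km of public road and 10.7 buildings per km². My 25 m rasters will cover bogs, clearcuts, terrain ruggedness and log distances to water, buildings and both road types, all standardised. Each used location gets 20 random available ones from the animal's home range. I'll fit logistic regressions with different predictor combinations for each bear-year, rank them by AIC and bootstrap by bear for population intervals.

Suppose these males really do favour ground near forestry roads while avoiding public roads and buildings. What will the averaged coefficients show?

A resource selection function compares used with available locations, so a positive coefficient means selection increases with the predictor. For a distance variable, attraction therefore gives a negative coefficient and avoidance a positive one. Logging and standardising preserve those directions.

Buildings tend to lie along public roads, which raises the question of whether their effects can be separated. That would fail only if the distance layers were nearly interchangeable within home ranges. Here, forestry roads are about seven times as dense as public roads and run widely through unsettled forest. The likely moderate correlation between public roads and buildings would mainly cost some precision, and each bear-year should supply thousands of locations.

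Expect a negative averaged coefficient for distance to forestry roads, and positive coefficients for distance to public roads and buildings. With enough bears behaving consistently, the bootstrap intervals should exclude zero. Exponentiating each coefficient gives relative selection per standard deviation of log distance, with the change per metre steepest close to the feature.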